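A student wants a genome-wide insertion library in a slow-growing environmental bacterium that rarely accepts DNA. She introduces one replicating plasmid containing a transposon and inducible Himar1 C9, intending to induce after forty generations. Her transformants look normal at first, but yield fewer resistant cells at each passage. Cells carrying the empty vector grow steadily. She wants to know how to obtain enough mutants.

**Why might a promising transformant fail to supply a library?**

Uninduced transposase can destroy its donor or disrupt essential genes. Losing a fraction p per generation leaves a relative yield of (1 − p)^g after g generations. A hypothetical 10% loss over forty generations leaves about 1.5%. Stronger induction cannot recover those cells.

**What should she build instead?**

She needs the most active enzyme her host can maintain. She should start with intermediate-activity E137K, keeping glutamine 131, under both promoter and riboswitch control, and induce more cells. C9 remains the first choice where brief growth on a temperature-sensitive plasmid suffices.

**How will she know whether it works?**

The design succeeds in Chlamydia, but the mechanism is unproven and hosts vary. She should passage it selectively for at least forty generations beside empty-vector, transposon-only and transposase-only controls, lowering activity further if it alone declines. After testing the inducers individually and jointly, she should count unique chromosomal junctions in induced and uninduced samples, then pool inductions until well-sequenced site counts plateau.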